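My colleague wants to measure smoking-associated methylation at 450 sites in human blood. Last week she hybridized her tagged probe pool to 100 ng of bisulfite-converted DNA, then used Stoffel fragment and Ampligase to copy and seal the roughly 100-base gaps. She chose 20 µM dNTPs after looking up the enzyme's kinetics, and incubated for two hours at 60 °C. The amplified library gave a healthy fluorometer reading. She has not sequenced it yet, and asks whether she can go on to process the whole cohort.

A library like hers forms whenever probes become amplifiable, whether they copied the right target, closed with nothing inside or joined into chimeras. The fluorometer counts them all, so her reading cannot justify processing the cohort.

The choice I would change first is the dNTP concentration. In this inversion probe chemistry, more nucleotide can mean fewer inserts, and even 500 nM can be too much. Displacement of the ligation arm or extension of misbound probes might be responsible, but neither explanation is established. She should begin at 5–50 nM. Her maximum demand is genome copies × targets × gap length, or 30,000 × 450 × 100. That is a little over 2 fmol, against 125 fmol in 25 µL at 5 nM. Her short, hot fill probably costs inserts as well.

I recommend that she redo the capture as follows.

She should confirm that the arms are about 28 bases long and low in GC and CpGs, and swap out CpG-dense targets where she can. Keeping 100 ng of DNA, with each probe at 25 pM, she should denature and anneal for an hour at 54 °C followed by an hour at 50 °C. Prewarmed mix then brings the reaction to 25 µL, with 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. The fill runs for 16 hours at 50 °C.

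Experience differs between labs, and some succeed with more dNTP, so she must verify this with her complete pool. She should cross 5, 50 and 500 nM with 50 and 53 °C and sequence all six libraries. After counting inserts, empties (fewer than five bases between arms), unrelated reads and mismatched arm pairs, she should take whichever high-insert condition covers the most sites. Finally, she should deduplicate by molecular tag and check methylation with an independent assay.

Even then, perhaps half her sites will reach 20 reads. If she needs all 450, she should consider multiplex amplicons.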